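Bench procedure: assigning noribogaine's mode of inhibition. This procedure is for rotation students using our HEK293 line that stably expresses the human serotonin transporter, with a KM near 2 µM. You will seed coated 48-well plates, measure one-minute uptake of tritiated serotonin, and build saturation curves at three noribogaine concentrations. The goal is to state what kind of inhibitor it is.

1. Add full noribogaine titrations at 0.1 and 10 µM serotonin. Saturation curves alone will look noncompetitive, but expect roughly a threefold lower IC50 when 10 µM serotonin is present from preincubation onward.

2. Prepare each titration twice, preincubating for 10 minutes with noribogaine alone or with noribogaine plus serotonin. Equal timing isolates the effect of early serotonin, which might work by altering intracellular substrate or ions.

3. Give vehicle wells and saturation plates the same pretreatments, so that comparisons are fair.

4. Stay with uptake. In membrane binding at 120 mM sodium, serotonin weakens noribogaine instead.

5. Estimate the competitive and uncompetitive constants from IC50 = (KM + S)/(KM/Kic + S/Kiu), where S is serotonin concentration. At inhibitor concentration I, compare KM(1 + I/Kic)/(1 + I/Kiu) with your measured KM interval to learn whether a drop was detectable.

6. Record "uncompetitive component" if high serotonin lowers IC50 in both arms, or "depends on prior exposure" if only the serotonin-pretreated arm shifts. Reserve "noncompetitive over this range" for precise, constant values in both.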